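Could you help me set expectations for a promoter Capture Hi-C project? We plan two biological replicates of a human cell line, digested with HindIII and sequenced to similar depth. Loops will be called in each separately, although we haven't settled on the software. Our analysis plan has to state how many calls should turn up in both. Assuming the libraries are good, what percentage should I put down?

Plan to report two percentages, one for identical fragment pairs and one allowing a nearby partner for the same bait. Expect the first to be under 10% with ChiCMaxima, around 20% with CHiCAGO and around 50% with GOTHiC. Don't pick software on that ranking, as GOTHiC can agree best while overlapping active chromatin least.

The exact figure alone will undersell your libraries, because peaks often reappear a short distance away. Allowing for that closes some of the gap, though ChiCMaxima can still leave half or more unpaired. Experience differs among labs, so measure the gain yourself.

First, find every call's nearest same-bait neighbour in the other replicate. Count those on the identical fragment, within 2.5 kb and within 20 kb. Next, repeat after shuffling one replicate, holding calls per bait and the bait-distance distribution constant. Compare how often calls without an exact match acquire a partner.

If real calls do so much more often, start at 20 kb and tighten the window as far as you can while keeping most of the gain. Otherwise, use the exact intersection.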